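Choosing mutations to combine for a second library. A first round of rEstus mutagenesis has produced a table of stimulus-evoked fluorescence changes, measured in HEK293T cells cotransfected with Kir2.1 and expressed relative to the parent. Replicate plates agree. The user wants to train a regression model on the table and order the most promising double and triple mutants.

Every training score was measured alongside Kir2.1. This channel shrinks ASAP-type responses and shifts their midpoints positive even at clamped voltage, and suppression requires no current. The loss varies with expression and with each mutation, so the model may learn Kir2.1 resistance despite parent normalization. Rescreen before training, including the low scorers. Try Kir2.2, adjusting its DNA against measured resting potential. First clamp several variants from −120 to +80 mV with and without it, and accept it only if amplitudes, midpoints and rank order change little.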